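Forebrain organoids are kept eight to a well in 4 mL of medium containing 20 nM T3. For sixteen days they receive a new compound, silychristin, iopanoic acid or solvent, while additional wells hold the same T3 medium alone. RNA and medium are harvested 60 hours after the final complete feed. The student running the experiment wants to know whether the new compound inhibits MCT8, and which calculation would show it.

Begin with the hormone's route. T3 enters cells, where deiodination yields 3,3′-T2 and then 3′-T1. Transcription responds to the T3 reaching nuclear receptors, which need not track total flow along this route. Indeed, chronic silychristin, like iopanoic acid, can raise responsive transcripts above T3 alone, for reasons still unknown. Lower RNA therefore cannot be the criterion.

Flow does leave a record in the medium. Let B be the final T3 concentration without tissue and C the concentration with it. Both include background losses, so tissue accounts for approximately B − C. Dividing by B gives depletion, D = 1 − C/B.

Restricting either entry or breakdown raises C and lowers D, typically from around four fifths to half that or less. Tissue loss also lowers D, so size and apoptosis must be comparable.

To separate the mechanisms, define S = T2 / (T2 + T1). Restricted entry leaves onward conversion intact, so S should barely move. Inhibited deiodination slows that conversion, so S climbs. Lower D with unchanged S thus suggests transport inhibition. Because this distinction rests on few compounds, confirm it in the two reference arms.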